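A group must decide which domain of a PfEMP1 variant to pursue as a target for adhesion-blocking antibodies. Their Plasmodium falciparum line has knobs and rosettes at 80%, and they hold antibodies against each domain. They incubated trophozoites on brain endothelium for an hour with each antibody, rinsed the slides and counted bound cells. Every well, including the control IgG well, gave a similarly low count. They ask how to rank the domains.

A ranking needs binding that an antibody can reduce, so begin with what produces a count. Roughly:

Count = background + cells added per area × chance of contact × chance of attachment × chance of surviving the wash.

Antibodies are meant to change attachment. If contact or survival is near zero, every antibody gives background.

Contact is probably scarce because trophozoites arrive wrapped in uninfected cells. Purification replaces rosettes with aggregates of infected cells, mechanical disruption lasts only moments, and heparin can inhibit attachment. Rings, however, do not yet display PfEMP1, so they can settle before rosettes form.

It follows that the assay should start with rings. Seed fibronectin-coated eight-well slides at least 48 hours earlier to exceed 70% confluence, and verify at least 60% rosetting in the preceding cycle. Give each well 500 µL of unpurified, synchronized rings at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium. Culture overnight at 37°C in 5% CO₂, to a time when pilot smears show healthy pigmented trophozoites.

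Survival is poor with rinsing because the attachment is weak. Therefore remove the chambers and invert the slide on supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Fix in 2% glutaraldehyde for one hour, which removes most rosette partners, and stain with Giemsa.

Bound cells cluster, so count ten or more predetermined fields until the density D, total cells divided by total mm², is stable. Include binding and nonbinding nonrosetting lines from both stages, washed identically, and immunostain to confirm that bound cells carry the rosetting variant.

Now calculate each antibody's effect as 1 − D(antibody)/D(control IgG). Overnight inhibition may distinguish domains poorly, so also add antibodies after adhesion is established and measure reversal within an hour.

Shielding remains an inference, and laboratories report mixed outcomes, so first check that ring-started binding exceeds your background. The ranking will describe static adhesion and may not apply in vivo.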